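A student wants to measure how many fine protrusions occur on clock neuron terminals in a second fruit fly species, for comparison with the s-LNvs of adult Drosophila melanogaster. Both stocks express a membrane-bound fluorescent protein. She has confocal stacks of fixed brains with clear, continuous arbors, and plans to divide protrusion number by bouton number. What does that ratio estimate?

Let L be the living count per bouton and r the fraction surviving fixation. She measures F = rL, so her species ratio is (r₁/r₂)(L₁/L₂), which confounds preservation with biology.

In melanogaster s-LNvs, fixation destroys numerous thin filopodia despite leaving arbors intact. Retention in the other species is unknown, so r cannot be cancelled. Imaging identical terminals before and after fixation would give r = F/L.

To obtain L directly, she should image native fluorescence in unfixed brains in saline immediately after dissection, matching reporter and temperature because either may influence remodelling.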